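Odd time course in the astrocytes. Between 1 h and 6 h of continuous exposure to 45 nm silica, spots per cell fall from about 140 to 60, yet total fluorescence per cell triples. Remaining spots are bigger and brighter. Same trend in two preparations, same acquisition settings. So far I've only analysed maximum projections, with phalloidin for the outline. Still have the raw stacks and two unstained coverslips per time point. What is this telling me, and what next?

Most likely the cells keep taking up particles and concentrate them in late endosomes and lysosomes, so each spot holds more. If the signal is mostly in spots, each is about seven times brighter. Projections may exaggerate this by merging vesicles at different depths, and aggregates collecting on the surface are the main alternative.

1. Reanalyse the raw stacks in 3D, checking for saturation and splitting touching objects. If the decline disappears, it was an analysis artefact.
2. Inspect orthogonal views. Perinuclear spots beneath the cortical actin suggest trafficking, while clumps on top and on bare glass suggest aggregation. Judge near the nucleus, since astrocyte edges are too thin to resolve axially.
3. Stain one spare coverslip per time point for LAMP1, using about 0.1% saponin. More particle signal within LAMP1 compartments at 6 h would support trafficking. Keep the others for EEA1, or for wheat germ agglutinin without permeabilisation if the surface remains ambiguous.
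4. Next experiment, pulse for 1 h, wash and chase for 5 h. Fewer, brighter spots with steady total fluorescence would show consolidation. If you find surface clumps instead, run DLS in medium at 0 and 6 h. If your medium is serum-free, silica can clump on cells even with normal DLS, so try dosing with serum, if your astrocytes allow it, and image again.

Report background-subtracted integrated intensity from summed slices as your uptake measure, because maximum projections discard signal and spot counts reflect compartments.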